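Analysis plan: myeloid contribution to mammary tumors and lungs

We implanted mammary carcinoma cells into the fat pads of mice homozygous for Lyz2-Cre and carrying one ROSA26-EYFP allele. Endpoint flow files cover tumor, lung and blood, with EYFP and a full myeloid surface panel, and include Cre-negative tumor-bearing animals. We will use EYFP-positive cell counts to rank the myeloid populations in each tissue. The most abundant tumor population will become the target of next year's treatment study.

Ranking EYFP counts could wrongly put macrophages ahead of neutrophils. Even with homozygous Cre, tumor labeling can fall far below that in healthy blood or spleen. Expect roughly a fifth of tumor neutrophils and half of tumor monocytes, macrophages and CD11b+ dendritic cells to be marked, with lung neutrophils higher and alveolar macrophages nearly complete.

We will therefore rank populations by surface markers alone. Because these expectations rest on one model and reporter, and results elsewhere are mixed, we will check each population's EYFP-positive fraction in each tissue against the Cre-negative controls.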